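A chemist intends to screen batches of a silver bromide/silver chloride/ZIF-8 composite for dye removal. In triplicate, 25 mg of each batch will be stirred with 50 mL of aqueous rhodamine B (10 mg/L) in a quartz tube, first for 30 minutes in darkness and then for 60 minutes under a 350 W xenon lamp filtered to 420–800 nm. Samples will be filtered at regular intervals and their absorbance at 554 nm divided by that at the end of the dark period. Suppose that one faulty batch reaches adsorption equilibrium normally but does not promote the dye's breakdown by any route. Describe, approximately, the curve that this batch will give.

If this batch were wrongly passed as active, something other than the composite's chemistry would have to lower the absorbance after the dark period. The obvious candidate is the lamp, since rhodamine B absorbs strongly within 420–800 nm and a dark equilibration cannot reveal direct bleaching. However, this is a fairly photostable dye, and your filter removes the ultraviolet. I would roughly expect a loss of a few percent in an hour, perhaps less with the suspension shading it. It would take tens of percent to resemble a useful catalyst. Dye-sensitized breakdown on the silver halide could be much faster, but your supposition excludes that, because the batch promotes no route at all.

The other candidate is physical removal of dye. Adsorption might be substantial, but it has already reached equilibrium, and dividing by the absorbance at the end of the dark period takes it out of the curve. Warming under the lamp could shift that equilibrium a little or evaporate some water, but with ordinary cooling these should also be effects of a few percent. Dye retained by the sampling filter largely cancels if every sample, including the reference, is filtered in the same way. None of these is likely to produce a large, steady decline.

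You should see an essentially flat line, starting at 1.0 when the lamp comes on and ending at roughly 0.95–1.0 after 60 minutes. If you plot the dark samples on the same scale, they will start above 1 and settle to 1 as the dye adsorbs. The powder may darken as some silver forms, but the filtrate should keep its pink colour, and the batch should be easy to distinguish from an active one.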